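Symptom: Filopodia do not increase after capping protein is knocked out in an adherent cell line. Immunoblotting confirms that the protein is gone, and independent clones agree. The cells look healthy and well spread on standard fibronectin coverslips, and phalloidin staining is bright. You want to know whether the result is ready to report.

Possible cause: Strong adhesion may be concealing the response. Knockout fibroblasts can accumulate stress fibers and focal adhesions on fibronectin without gaining filopodia. Agreement between clones does not exclude this, since they share the coating.

Quick check: Label vinculin. Unusually large, plentiful adhesions alongside dense stress fibers point toward masking.

Remedy: Make untreated glass and poly-L-lysine your primary conditions, and retain fibronectin for comparison. Put parental cells and at least two clones on all three at low density, in the same serum concentration. Fix as soon as every line has attached and parental spreading has leveled off, using warm 4% paraformaldehyde for 20 minutes. Pipette slowly to avoid washing away knockouts. Count filopodia in projected confocal stacks, and work out the excess over parental cells surface by surface.

Interpretation: An excess that emerges with weaker adhesion means the original negative depended on the coating. Verify by time-lapse that the structures actively elongate, and specify the substrate when reporting. The size of the increase is not established, and some cells, including melanoma cells on laminin, show the phenotype on matrix anyway.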